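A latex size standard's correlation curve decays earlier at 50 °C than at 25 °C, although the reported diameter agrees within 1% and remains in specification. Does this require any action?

No action is needed, as this is what a correctly working instrument should show. The correlation curve decays at a rate set by how quickly the particles diffuse, and the same particles diffuse faster in warmer water.

Most of the change comes from the viscosity, which falls from about 0.89 mPa·s at 25 °C to 0.55 mPa·s at 50 °C. Together with the 8% rise in absolute temperature, that makes diffusion about 1.76 times faster, so the decay time should drop to roughly 57% of its value at 25 °C. On the usual logarithmic time axis, the curve moves left while keeping essentially the same shape.

The software allows for both temperature and viscosity when it converts diffusion to diameter through the Stokes–Einstein equation. Agreement within 1% is therefore good evidence that the sample reached the set temperature and that the right viscosity was used. An error of just 1 °C would shift the diameter by about 2%.

Record both results as a passed check and carry on with your samples, using the same equilibration time for the same cuvette and volume. When you compare those across temperatures, use the calculated diameters, because an earlier decay alone does not mean that the particles have shrunk.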